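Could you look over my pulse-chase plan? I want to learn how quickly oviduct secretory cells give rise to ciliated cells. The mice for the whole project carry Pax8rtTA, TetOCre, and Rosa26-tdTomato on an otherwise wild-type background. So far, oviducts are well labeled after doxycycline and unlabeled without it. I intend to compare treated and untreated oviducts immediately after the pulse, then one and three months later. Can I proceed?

Yes, that comparison suits your question. This driver can recombine in thymic epithelium without doxycycline, which becomes dangerous when a conditional allele makes those cells multiply, as RB family inactivation does. Your only conditional allele is a fluorescent reporter. Red thymic epithelium would neither overgrow nor contribute cells to the oviduct, so you need no wider organ survey or survival pilot.

1. Assign age-matched females to treated and never-treated groups, starting with about six per group at each time point.
2. Give 2 mg/mL doxycycline in drinking water for two weeks, then withdraw it and collect your baseline.
3. Stain oviduct sections for PAX8 and a ciliated-cell marker such as FOXJ1, sampling the same regions each time.
4. For each mouse, divide tdTomato-positive ciliated cells by all tdTomato-positive epithelial cells.
5. Check the untreated oviducts at every harvest for background label that accumulates with age.

If those controls remain dark, a rise above baseline supports the conclusion that labeled secretory cells are producing ciliated cells.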